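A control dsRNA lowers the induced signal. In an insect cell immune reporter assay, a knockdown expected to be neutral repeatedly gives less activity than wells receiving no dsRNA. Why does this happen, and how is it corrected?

Most likely the dsRNA itself has a nonspecific effect, competing with plasmids for transfection reagent or burdening the cells. Compare two or three unrelated control dsRNAs across a dose range, inspecting both raw luciferase signals.

1. If all lower the signal, it is a load effect. Use the lowest effective dose, equalise total dsRNA across wells, or deliver dsRNA separately from the plasmids.
2. If only one does, suspect its preparation. Remake it, purify it and check for a single band.
3. If a fresh batch still does, suspect off-target silencing or a match to your reporter constructs, and change controls.

A modest, consistent drop is normal. Calculate knockdown effects against an equal dose of irrelevant dsRNA, such as GFP or lacZ, and keep wells without dsRNA only as a check.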